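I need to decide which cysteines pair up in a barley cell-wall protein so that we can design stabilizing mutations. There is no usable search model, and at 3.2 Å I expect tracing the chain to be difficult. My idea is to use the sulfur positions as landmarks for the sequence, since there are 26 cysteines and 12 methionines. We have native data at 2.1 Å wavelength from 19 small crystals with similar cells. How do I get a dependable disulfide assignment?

The usual first attempt is to take the beamline's conventional merge and start hunting for peaks. Your landmarks, however, depend on amplitude differences of around 1%. Residual scaling errors can remove real sites and leave false ones, undermining both the phases and the sequence register.

Secure those differences first. Supply phenix.scale_and_merge with every unmerged data set in a common indexing, retaining both Friedel mates separately. It applies local scales and weights designed to protect anomalous signal. Lower minimum_datafile_fraction enough to admit the shortest sweep, and do not exclude crystals just for poor individual anomalous correlations.

Use SHELXC to find where d″/σ declines to roughly 1.3–1.4, and give SHELXD up to 10,000 trials at that limit. Trust sites only when their solutions stand apart in CCall and CCweak and density modification yields an interpretable map. A disulfide will generally appear as one peak at this resolution, so assign partners from the traced chain, anchored by methionines. Experience with this merging route is limited, so check whether another merge gives clearer peaks before ordering mutants.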